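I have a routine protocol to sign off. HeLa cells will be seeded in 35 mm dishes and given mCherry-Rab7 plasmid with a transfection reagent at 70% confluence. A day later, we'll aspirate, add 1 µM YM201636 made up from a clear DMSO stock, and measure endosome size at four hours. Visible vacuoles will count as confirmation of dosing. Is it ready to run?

Just one aspiration separates two chemical treatments, so they will meet in the dish. A compound that dissolves perfectly in its own tube may not stay dissolved among the remains of an earlier step.

This particular pairing has a warning attached from the bench: YM201636 precipitates readily with various transfection reagents, cause unknown. Our clear stock says nothing about that. We could underestimate the enlargement and mistake uneven dosing for biological scatter. The vacuole check could pass even with most of the drug gone, since 100 nM has mild effects by four hours.

I'll amend the protocol to require at least three washes before dosing: add 2 mL of warm, drug-free complete medium, rock and aspirate, keeping the cells wet. Controls get the same, and the drug goes into medium that has never touched reagent. Three is a working precaution rather than a tested optimum, so I'm also adding a microscope check for particles against transfected vehicle cells, and a comparison of mock-transfected with untransfected cells. Particles, or weaker vacuolation in the mock, will mean rerunning with more washes.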